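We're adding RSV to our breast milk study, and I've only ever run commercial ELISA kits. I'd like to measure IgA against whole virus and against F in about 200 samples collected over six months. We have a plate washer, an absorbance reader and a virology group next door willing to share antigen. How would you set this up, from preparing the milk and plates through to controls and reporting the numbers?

I'd run indirect ELISAs, piloting ten samples to choose dilutions.

1. Spin milk at 3,000 g for 15 minutes at 4 °C and store the aqueous layer in aliquots at −80 °C.
2. Coat high-binding plates overnight with stabilized prefusion F (1 µg/mL), inactivated virus or matched uninfected culture material (both about 5 µg/mL). Reserve one lot of each at −80 °C. Unfixed virus can lose prefusion F within days, even refrigerated, so request unsonicated virus fixed at harvest (try 0.05% formaldehyde overnight, room temperature). Confirm inactivation and binding by prefusion-specific AM22.
3. Block with 1% BSA, avoiding milk.
4. Add duplicate samples at 1:10, 1:40 and 1:160 for two hours, then anti-human IgA HRP for one, washing between steps. Develop with TMB, stop and read at 450 nm.
5. Include blanks, high and low controls, and a pooled milk standard curve on every plate. Keep each mother's samples together.
6. Subtract mock signal from virus signal, interpolate, and report arbitrary units/mL, also normalized to total IgA.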